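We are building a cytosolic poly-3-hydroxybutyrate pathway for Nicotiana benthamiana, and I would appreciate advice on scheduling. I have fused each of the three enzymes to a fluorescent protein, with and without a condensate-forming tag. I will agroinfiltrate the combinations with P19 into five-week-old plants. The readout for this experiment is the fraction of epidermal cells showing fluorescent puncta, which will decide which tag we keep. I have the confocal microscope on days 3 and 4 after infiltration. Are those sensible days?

Keep your booking and image on days 3 and 4 after a single infiltration. Transiently expressed fluorescent proteins are usually brightest at about days 3–5, which is when you can best see where they are.

Early sampling causes trouble with this pathway when the measurement is the polymer itself. Cytosolic PHB forms slowly and can be undetectable during peak expression, so yield comparisons use a repeat infiltration on day 5 and a harvest on day 13. You are scoring the location of proteins, which does not require polymer to accumulate. Waiting would probably just cost you fluorescence.

1. Adjust all strains, including P19, to the same OD600, such as 0.5, and mix them equally. Keep the total density constant across treatments.
2. Infiltrate mature leaves on several plants per combination and mark the patches. Where possible, put the versions with and without the condensate tag on opposite halves of a leaf.
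3. Include a free fluorescent protein to show the normal cytosolic pattern, and a P19-only patch to show autofluorescence. Add single-colour controls if you are imaging several channels.
4. On each imaging day, mount fresh leaf discs in water, avoiding the syringe wound. Collect z-stacks with fixed settings and no saturated pixels.
5. Define a punctum by size and contrast before scoring, and have the images scored without their treatment labels. Divide the number of cells with puncta by the number of fluorescent cells examined.
6. Compare tags within each day, using plants as the replicates. Check cells of similar brightness, since high expression alone can promote clustering.

Choose the tag that gives reproducible puncta above the level seen without it. That settles your localisation question, and its effect on PHB yield can be measured in a separate experiment.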